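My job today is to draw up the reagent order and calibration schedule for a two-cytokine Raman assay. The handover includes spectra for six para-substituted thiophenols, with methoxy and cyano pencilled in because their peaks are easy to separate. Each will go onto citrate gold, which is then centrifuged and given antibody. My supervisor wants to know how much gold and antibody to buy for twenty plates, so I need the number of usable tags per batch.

That yield depends on the reporter, so I must settle it before ordering. Thiols displace the citrate whose charge keeps gold dispersed, and electron-withdrawing substituents limit the charge loss. Methoxy, although polar, is a donor (Hammett σp −0.27) and could cost me most of a batch at centrifugation. I will shortlist by high σp and then compare bands, which gives nitro (0.78, 1336 cm⁻¹) with cyano (0.66, 2225 cm⁻¹). Since this ranking is approximate, I will base quantities on each tag's absorbance recovery after a pilot wash, with uncoated gold as a control.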